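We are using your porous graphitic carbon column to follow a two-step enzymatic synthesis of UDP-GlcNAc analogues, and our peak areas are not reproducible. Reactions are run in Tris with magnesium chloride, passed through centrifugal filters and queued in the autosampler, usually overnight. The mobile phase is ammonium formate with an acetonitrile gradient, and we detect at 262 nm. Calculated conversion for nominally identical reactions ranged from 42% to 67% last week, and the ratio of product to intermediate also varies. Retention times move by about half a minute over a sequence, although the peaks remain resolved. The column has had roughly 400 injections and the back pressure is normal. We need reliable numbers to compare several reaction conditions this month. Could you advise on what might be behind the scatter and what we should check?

The likeliest cause is that the reactions are continuing in the autosampler. Filtration is not always a reliable quench, and a trace of enzyme passing a loose or damaged membrane can do a lot overnight. Conversion and the ratio of product to intermediate would then depend on queue position, whereas varying injection volume would change all the areas together.

To check, plot last week's conversions against time in the queue. Then split one fresh reaction, filtering half as usual and quenching the other half with an equal volume of cold methanol before spinning and filtering. Inject both immediately and every few hours overnight, alternating with a mixed standard in water. Dilute the quenched sample to about 5% methanol or less so that early peaks keep their shape.

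If only the unquenched sample changes, enzyme is responsible. Quench every reaction at a fixed time, use 10 kDa or tighter filters and hold the tray at 4 °C. EDTA in excess over magnesium is an alternative if both enzymes need the metal. If both samples lose product and gain UMP or UDP, suspect chemical breakdown, which magnesium and alkaline pH encourage. Keep samples near neutral pH, add EDTA and freeze them until analysis.

If the standard's areas also vary, look at the injector, integration and column. Retention drift is common on graphitic carbon because of adsorbed material, incomplete equilibration or changes in surface oxidation, but half a minute with resolved peaks is unlikely to explain your spread. Use fresh mobile phase, include a high-acetonitrile wash and re-equilibrate for at least ten column volumes. Nothing you describe suggests that the column needs replacing.

If everything is stable, compare replicate reactions with separate filtrations of one reaction to distinguish enzyme dosing or timing from filter losses. For this month's comparisons, run triplicates in random order and calculate conversion from each peak's share of the total uridine-containing area, aiming for repeat injections within about 2%.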